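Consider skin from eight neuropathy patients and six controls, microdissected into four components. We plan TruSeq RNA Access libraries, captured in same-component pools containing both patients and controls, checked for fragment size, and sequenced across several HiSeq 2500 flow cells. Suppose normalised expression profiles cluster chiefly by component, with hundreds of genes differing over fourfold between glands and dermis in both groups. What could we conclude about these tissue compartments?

My first thought is that each capture pool contains only one component, so any difference between hybridisations is confounded with tissue identity. Could that create the clustering? It would have to shift hundreds of genes more than fourfold, despite the same probes and protocol being used throughout. Ordinary capture variation is much smaller, and flow-cell effects are usually smaller still. Agreement between patients and controls does not exclude a pool effect, since they share pools, but the size of the differences makes it an implausible main explanation.

I also wonder about RNA quantity and quality. Dermis is sparsely cellular and may give less complex libraries than glands, making weak transcripts drop out. That could exaggerate some fold changes at low counts, but it would hardly explain large differences in both directions among well-expressed genes, and exon capture tolerates fragmented RNA fairly well. Meanwhile, secretory epithelium and connective tissue should differ greatly. I would expect genes such as DCD and SCGB2A2 in sweat glands, and COL1A1 and DCN in dermis.

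I would conclude that the microdissected compartments have distinct expression profiles, largely reflecting their different cell populations, and that compartment is the dominant source of variation in both patients and controls. The dissection has enriched for biologically different tissues, though they need not be perfectly pure. This leaves room for neuropathy effects, which I would test within each component, where having patients and controls in the same capture pools helps the comparison.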